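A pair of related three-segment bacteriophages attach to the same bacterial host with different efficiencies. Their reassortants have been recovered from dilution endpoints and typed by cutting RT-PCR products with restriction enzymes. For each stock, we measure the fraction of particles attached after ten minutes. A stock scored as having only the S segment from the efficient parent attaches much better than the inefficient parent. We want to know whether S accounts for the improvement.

An endpoint culture can have several founders. Suppose a fraction f carries another segment conferring efficient attachment. Attached particles add, so the parental values give

observed = f × high + (1 − f) × low.

Hence f = (observed − low)/(high − low) reproduces the measurement without any contribution from S. Digests can miss sizeable minorities and most mutations, so they leave both explanations open.

Therefore, sequence the assayed stock and parents, inspecting every segment's traces for double peaks and substitutions. Then retest plaque-purified subclones and independent reassortants, crediting S only if attachment consistently follows it.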